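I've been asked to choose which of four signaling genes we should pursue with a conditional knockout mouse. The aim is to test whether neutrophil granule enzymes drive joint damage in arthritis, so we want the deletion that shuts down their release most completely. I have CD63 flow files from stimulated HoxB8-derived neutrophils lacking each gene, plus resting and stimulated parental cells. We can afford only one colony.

These files could send us toward the wrong mouse. Other vesicles also deliver CD63, so a deletion that abolishes myeloperoxidase release might retain half its staining, depending on the pathway. That evidence is thin, so I'll test our lines directly with a supernatant myeloperoxidase ELISA. Deletions can also depress resting CD63, which means every line gets unstimulated wells. For both readouts, I'll take stimulated minus unstimulated as the rise and compute inhibition as 100 × (1 − knockout rise / parental rise). The myeloperoxidase average from at least three independent experiments on viable cells will decide the gene.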